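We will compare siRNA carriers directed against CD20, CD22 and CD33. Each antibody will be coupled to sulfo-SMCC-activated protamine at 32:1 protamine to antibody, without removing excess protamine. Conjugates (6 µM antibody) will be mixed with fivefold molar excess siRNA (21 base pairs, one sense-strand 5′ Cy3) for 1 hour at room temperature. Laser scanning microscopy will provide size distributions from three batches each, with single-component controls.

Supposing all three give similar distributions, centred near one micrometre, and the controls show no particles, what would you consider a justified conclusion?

Consider what an siRNA molecule meets on mixing. At 30 µM, it brings roughly 1.2 mM negative charge into about 190 µM protamine carrying roughly 4 mM positive charge, most of it probably unattached to antibody. It should condense within moments, and the complexes can then merge and grow during the hour. Free protamine probably drives much of this, so similar sizes across antibodies make sense. Single-component controls can't show that the antibody is required or exposed.

Could Cy3 dictate the size? It adds some stickiness, but one terminal dye is a small perturbation beside about 40 phosphates binding an arginine-rich partner. It would have to rival that interaction to create these particles, which is unlikely.

On the slide, larger particles may settle preferentially and those below roughly 250 nm won't be sized properly. That limits the distribution you can report, but micrometre objects are resolvable.

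You can conclude that all three preparations, including their excess protamine, form siRNA-containing particles of similar size, about one micrometre, after an hour under these conditions. Antibody identity has no evident effect on that size. Antibody display, stability in serum and targeted delivery remain separate questions.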